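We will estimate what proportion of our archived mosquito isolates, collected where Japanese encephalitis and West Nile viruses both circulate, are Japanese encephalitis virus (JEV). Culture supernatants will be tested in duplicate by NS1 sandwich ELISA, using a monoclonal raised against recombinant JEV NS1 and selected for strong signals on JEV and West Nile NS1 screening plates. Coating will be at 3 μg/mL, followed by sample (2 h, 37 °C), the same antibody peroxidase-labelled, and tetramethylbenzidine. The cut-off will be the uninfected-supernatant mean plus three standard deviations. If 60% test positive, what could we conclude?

Suppose the 60% later proved a serious overestimate of JEV, despite clean negatives and agreeing duplicates. Uninfected supernatant shows only the background without virus, so it cannot reveal a signal from the wrong virus. The error would trace back to the choice of antibody.

This monoclonal was selected for strong binding to both JEV and West Nile NS1, so cross-reactivity is an established property of it. Secreted NS1 from either virus is oligomeric, allowing one antibody to capture and detect it. To exclude West Nile isolates, binding would have to be weak enough to leave their NS1 below a cut-off just above background. That is very unlikely with infected culture supernatants, where NS1 is usually abundant. Since both viruses circulate locally, West Nile could account for few, many or all of the positives.

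The supportable conclusion is that about 60% of isolates yield NS1 recognised by this antibody, consistent with JEV, West Nile or possibly a related flavivirus. Assuming good sensitivity, that is an approximate upper limit on the JEV proportion. Estimating the proportion itself requires typing the positives by virus-specific RT-PCR or sequencing, or using an antibody shown to detect JEV but not West Nile supernatants.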